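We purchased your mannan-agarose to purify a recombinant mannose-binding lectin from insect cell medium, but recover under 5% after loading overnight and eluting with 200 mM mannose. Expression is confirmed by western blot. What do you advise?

The likeliest cause is poor binding in insect medium, which is acidic, while MBL needs calcium and near-neutral pH. Blot equivalent amounts of load, flow-through, eluate and boiled resin to locate the loss.

1. If it's in the flow-through, dialyse the medium into 20 mM Tris, 150 mM NaCl, pH 7.4, which also removes competing sugars. Then add 10 mM calcium chloride to the load and washes. Adding it earlier can precipitate phosphate.

2. If it's on the resin, elute with 10 mM EDTA in calcium-free buffer, pausing for 30 minutes. Dialyse back into calcium afterwards.

3. If it still flows through after dialysis, check oligomerization on a nonreducing blot. Insect cells often make small MBL oligomers that bind weakly, so purify by tag or ion exchange, or express in HEK293.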